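When is a blank not blank? I've been reading about bacteria built to catch non-infectious particles by their envelope protein. Particles lacking that protein can stick nonspecifically more than those bearing it, probably through sugars, so subtracting them understates capture. A competing sugar lowers this background.

Then there are mice, which normally favour an unfamiliar maze arm. Light meant to control neurons during testing can erase that preference even in controls without the light-sensitive protein, possibly by distraction. Both controls imitate the effect being sought.

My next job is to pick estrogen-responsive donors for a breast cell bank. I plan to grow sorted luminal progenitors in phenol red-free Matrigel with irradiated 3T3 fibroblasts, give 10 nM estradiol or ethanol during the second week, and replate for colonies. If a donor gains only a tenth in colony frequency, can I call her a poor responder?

My baseline also contains something active, and whatever it contributes leaves less for the treatment to show. Like the sticky particles, the ethanol wells may read high, since fibroblasts alone can nearly double progenitor frequency. Like the light, feeders reach both groups and probably use up the range. A twofold response can shrink to about a tenth extra, and I'd discard a good donor.

I needn't compete this background away, because dense progenitors can persist without feeders. I'll seed 50,000 alone on 50 µL of Matrigel, establish for seven days and treat for seven. Labs' results are mixed, so I'll check that vehicle frequency stays near input. In spare gels I'll measure PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps on treatment day seven. PGR usually rises, but I won't exclude anyone on flat PGR and TFF1 alone.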